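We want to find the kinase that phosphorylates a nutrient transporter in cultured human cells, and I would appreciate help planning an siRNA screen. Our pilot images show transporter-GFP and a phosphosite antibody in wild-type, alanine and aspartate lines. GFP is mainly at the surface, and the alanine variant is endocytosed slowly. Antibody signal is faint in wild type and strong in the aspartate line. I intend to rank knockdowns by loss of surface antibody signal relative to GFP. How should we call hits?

Establish where the phosphorylated transporter is before ranking anything. Slow uptake of the alanine variant suggests that phosphorylation accompanies internalization. The surface may therefore hold almost no epitope, and your ranking would mostly sort noise.

The bright aspartate line need not indicate a bad antibody. Some antibodies bind the mimic, which phosphatases cannot erase. Confirm this by blotting it beside wild-type, phosphatase-treated and alanine proteins. It can then monitor staining on each plate, although it cannot report kinase activity.

Next, find a recycling block that accumulates GFP internally. Brefeldin A will serve only if this route is sensitive. Stain treated and untreated wild-type, alanine and knockout cells, removing any relatives that share the epitope from the knockout. Score surface and interior separately. Proceed if only wild type gains GFP-associated internal signal, and set cutoffs across independent runs.

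Screen under that block, ranking by background-subtracted internal antibody signal divided by internal GFP. Flag wells with little internal GFP for separate follow-up, since losing the kinase could itself prevent uptake. Confirm hits without the drug by another assay, because trapping might induce phosphorylation.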